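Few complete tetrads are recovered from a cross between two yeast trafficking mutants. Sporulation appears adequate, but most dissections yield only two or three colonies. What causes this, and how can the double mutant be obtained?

The likeliest cause is that the double mutant is dead or very sick, which is common with trafficking genes. Genotype the survivors from about 20 tetrads and infer the missing spores. With unlinked genes, synthetic lethality gives mostly three-colony tetrads, with some twos and fours, and no doubles. Deaths unrelated to genotype suggest overdigestion, old spores or parental aneuploidy, so digest fresh asci more gently and cross each parent to wild type.

If doubles are missing, look for microcolonies, then dissect onto YPD with 1 M sorbitol and allow a week at 25°C.

Failing that, transform the diploid with a URA3 plasmid carrying either wild-type gene, dissect, and test plasmid-bearing doubles on 5-FOA. Growth gives you the strain, whereas none indicates synthetic lethality, calling for a degron or temperature-sensitive allele.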